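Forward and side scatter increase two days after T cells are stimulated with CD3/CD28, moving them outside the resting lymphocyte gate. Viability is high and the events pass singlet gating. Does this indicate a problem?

No, this is what successfully activated T cells look like. Within 24 to 48 hours of CD3/CD28 stimulation they become blasts, with greater size raising forward scatter and more cytoplasm and organelles raising side scatter. High viability and a clean singlet profile support that reading, since dying cells usually lose forward scatter.

The main risk is keeping the resting lymphocyte gate, which would discard your best responders and underestimate activation. I would adjust the analysis as follows:

- Draw a generous scatter gate covering both small lymphocytes and blasts, then select singlets, live cells and your T cell markers. Use the same broad gate for stimulated and unstimulated samples.
- Check that the blasts are on scale. If they pile up at the edge, lower the scatter voltages or gains next time until both populations fit, then keep those settings for the whole time course.
- Make sure the singlet gate extends far enough along the FSC-A versus FSC-H diagonal to include the largest cells.
- Set fluorescence boundaries using stimulated unstained or fluorescence-minus-one controls, because blasts are more autofluorescent than resting cells.

If you want confirmation, stain for CD25, which should be strongly increased on the large cells at day two. CD69 is often still positive but may be past its peak. Surface CD3 can look dim because the receptor is internalized and the stimulating antibody may block staining, so CD4 and CD8 are often more dependable for gating. If you used activation beads, remove them with a magnet before staining, as they can add events with high side scatter.

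Expect the cells to remain large for several days and then shrink gradually as stimulation wanes. Division is usually just beginning at 48 hours, so a modest cell count now is also normal. For data you have already collected, simply widening the gate should be enough, provided the blasts were recorded and on scale.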